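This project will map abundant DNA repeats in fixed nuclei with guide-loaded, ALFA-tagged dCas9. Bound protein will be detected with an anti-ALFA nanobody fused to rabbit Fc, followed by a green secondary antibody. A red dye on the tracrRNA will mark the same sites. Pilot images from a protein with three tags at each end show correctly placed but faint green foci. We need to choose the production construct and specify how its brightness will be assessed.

We will use six ALFA tags at each terminus. With this two-layer detection, signal grows almost proportionally from three to twelve tags, so keeping the pilot protein would forfeit about half the brightness. We will not use twelve per terminus, which labels more weakly with more background, or rely on short linkers, which add nothing measurable. Because the evidence is limited to an abundant plant repeat, we will confirm the gain at matched protein concentrations in 25 to 50 nuclei per construct, calculating (green foci − green background) / (red foci − red background) and inspecting absolute intensities.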